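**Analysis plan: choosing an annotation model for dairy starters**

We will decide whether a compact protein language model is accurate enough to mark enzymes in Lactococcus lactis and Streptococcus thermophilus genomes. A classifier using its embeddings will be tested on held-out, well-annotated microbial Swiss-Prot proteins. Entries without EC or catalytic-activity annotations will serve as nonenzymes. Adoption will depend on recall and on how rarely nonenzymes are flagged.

**Rationale.** Only some 60% of microbial Swiss-Prot negatives selected this way have a supported noncatalytic role, and a minority have current annotations indicating catalysis. Charging every positive call against the model would overstate what the labels establish.

**Grading.** An analyst blind to predictions will examine current names, families, EC numbers, reactions, catalytic Gene Ontology terms and cautions. Ordered rules will screen for pseudoenzymes, inhibitors and noncatalytic subunits, then classify every negative as enzyme (catalysis explicitly annotated), likely enzyme (strongly suggested), nonenzyme (noncatalytic role supported, without catalytic evidence) or uncertain (evidence inadequate or conflicting).

**Outputs.** We will list counts and mean enzyme probabilities by grade. We will calculate the flagged fraction for all negatives and again without the first two grades. The second figure tests sensitivity to labels and is not a corrected error rate.

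**Decision.** We will weigh recall alongside positive calls among proteins lacking enzyme annotation. If the model looks acceptable only after the exclusion, we will record that the verdict rests on doubtful labels and will not reject it on the raw rate alone.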